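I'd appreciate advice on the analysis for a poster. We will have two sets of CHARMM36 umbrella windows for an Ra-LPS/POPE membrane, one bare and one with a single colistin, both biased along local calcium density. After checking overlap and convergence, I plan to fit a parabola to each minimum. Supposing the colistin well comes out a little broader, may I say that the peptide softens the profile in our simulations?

Yes. Such comparisons become confounded in Martini 2, where removing calcium freezes the patch and colistin makes it freeze at milder depletion. You are using CHARMM36 with zero or one colistin, and this membrane does not freeze under those conditions.

Fit F = k(ξ − ξ₀)² + c near both minima, with ξ the calcium density, and estimate the uncertainty in each stiffness k by block analysis. A reduction of around 15% would be unsurprising. Compare the two values directly, and present the difference as colistin's effect within CHARMM36.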